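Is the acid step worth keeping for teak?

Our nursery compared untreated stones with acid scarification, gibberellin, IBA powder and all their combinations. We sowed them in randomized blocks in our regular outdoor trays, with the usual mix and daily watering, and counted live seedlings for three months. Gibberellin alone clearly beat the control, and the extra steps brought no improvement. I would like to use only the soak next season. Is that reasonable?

Yes, go with the soak. Dropping steps is risky when the winner was picked in closed dishes, because hormone alone can disappoint once stony seed goes into draining soil, and a rejected combination can overtake it. Your counts came from your regular trays under daily watering, so any leaching is already reflected in them, and the combinations had a fair chance. Run the ordinary binomial comparison of live seedlings per stone sown, with block included. Provided the intervals exclude a gain worth the extra work, leave out the acid and IBA.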